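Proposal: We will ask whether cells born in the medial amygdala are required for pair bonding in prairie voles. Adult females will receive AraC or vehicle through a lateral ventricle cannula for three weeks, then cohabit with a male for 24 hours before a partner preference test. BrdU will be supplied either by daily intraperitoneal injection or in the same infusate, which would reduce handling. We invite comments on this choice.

Review: The second option relies on a central reservoir to dose an outlying structure. When molecules are lost in transit, exposure can fade steeply with distance, and extending the treatment need not extend its range.

In rats, BrdU and AraC placed in the ventricle act chiefly on the surrounding progenitors. Even after four weeks, they seem to leave the medial amygdala unlabeled and undepleted, probably because they are cleared en route. That evidence is qualitative, and a vole's smaller brain might fare better, but no safe distance is known. If the limitation carries over, controls will seem to make few new cells, and intact bonding will be taken as evidence against a role for cells that were still being produced.

I recommend the injections, given to both groups throughout infusion. The 50–200 mg/kg customary in rats is only a starting point, so establish the lowest dose that yields reliable vole counts without weight loss.

The proposal also needs separate evidence that the inhibitor works at the target. Please add a pilot with injected BrdU, reporting 1 − (mean AraC count ÷ mean vehicle count) for the amygdala and for a periventricular positive control. Periventricular knockdown alone would call for local infusion, with its own validation. Make the bonding experiment conditional on knockdown in both regions.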